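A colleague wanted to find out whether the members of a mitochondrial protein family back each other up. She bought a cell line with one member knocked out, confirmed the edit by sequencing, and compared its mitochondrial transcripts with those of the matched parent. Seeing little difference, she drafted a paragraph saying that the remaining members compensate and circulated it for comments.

The draft assumes that the parent expresses these genes. Unedited HAP1, for instance, can lack FASTKD2, although findings vary among laboratories and each stock needs checking. In such cells, targeting that gene removes nothing, while targeting its relative leaves two members absent.

She should run RT-PCR and immunoblots for the target and every paralog in her parent, beside a line that expresses them. A silent target calls for another line, and a silent paralog must be excluded from her claim. She should then blot the knockout, where relatives may have risen or fallen.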